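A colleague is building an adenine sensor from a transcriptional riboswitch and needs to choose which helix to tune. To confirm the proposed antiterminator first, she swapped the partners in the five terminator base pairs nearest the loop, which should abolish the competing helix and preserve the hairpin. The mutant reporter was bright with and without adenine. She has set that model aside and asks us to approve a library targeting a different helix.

Hold the library, because she may have broken the terminator. As few as four flipped pairs at the loop end can cause readthrough despite unchanged pairing, GC content, and U-tract. That threshold rests on one terminator, so she needs to find her own. She should add flips singly from each end of the shared segment, then measure every variant and the wild type with the aptamer and upstream antiterminator strand removed. Only variants that still terminate normally can test her model. If these lock the complete switch off, her original helix remains the one to tune.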